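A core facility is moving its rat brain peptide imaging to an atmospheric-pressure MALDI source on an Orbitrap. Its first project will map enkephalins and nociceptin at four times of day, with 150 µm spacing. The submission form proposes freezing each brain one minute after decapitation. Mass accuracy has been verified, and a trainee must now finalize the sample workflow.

Heat-stabilize each fresh brain before freezing it.

1. How is this done? Begin conductive heating at 95 °C within a minute of decapitation, keeping that delay equal across time points. Finish the structure-preserving cycle, then freeze.

2. Why are rapid freezing and an excellent analyzer insufficient? Freezing halts peptidases only temporarily, and no analyzer restores cleaved peptides. Permanent inactivation typically doubles many intact signals or better and can reveal nociceptin, although gains need checking locally against snap-frozen tissue.

3. Does heating spoil the images? It causes slight flattening and small voids, but anatomy remains readable at 150 µm.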